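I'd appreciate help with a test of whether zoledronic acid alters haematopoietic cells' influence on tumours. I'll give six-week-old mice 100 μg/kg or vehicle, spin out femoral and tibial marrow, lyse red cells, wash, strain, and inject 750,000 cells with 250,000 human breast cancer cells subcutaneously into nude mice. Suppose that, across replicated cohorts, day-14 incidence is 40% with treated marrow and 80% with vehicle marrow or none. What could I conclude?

Your tumour-only arm helps fix the direction of the effect. Since vehicle marrow leaves incidence at 80%, the fall to 40% means that treated marrow has gained an inhibitory activity. Lysis, washing and total cell number are matched between the marrow arms, so the question is what else treatment changes in the syringe.

One possibility is the non-haematopoietic content. Unsorted marrow includes stromal, bone-lining and endothelial cells, and because zoledronic acid acts on bone, their contribution needn't cancel against vehicle. However, spinning without enzymatic digestion leaves many of them behind, and straining removes clumps. They are probably around 1% or less of the recovered cells, roughly a few thousand against 250,000 cancer cells. They would have to become remarkably potent inhibitors to halve tumour take, so the haematopoietic majority is a much likelier source.

Drug carryover also occurs in only one arm. But a 20 g mouse receives only about 7 nmol, most of which is excreted or bound to mineral within hours. Even if 0.1% of the whole dose survived in your washed preparation, injecting a few percent of it in about 100 μL would give roughly nanomolar levels. Direct inhibition of breast cancer cells generally needs micromolar levels, so this is too small to explain the result.

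You could reasonably conclude that zoledronic acid makes marrow cells suppress early tumour outgrowth in this model, most likely through the haematopoietic compartment. Because you inject a fixed number, this could reflect either a changed mixture of cell types or changed activity within one type. Day-14 incidence doesn't distinguish prevention from delay, so follow the mice for longer if that matters. Sorting CD45-positive cells and their subsets would be the natural next step towards identifying the cells responsible.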